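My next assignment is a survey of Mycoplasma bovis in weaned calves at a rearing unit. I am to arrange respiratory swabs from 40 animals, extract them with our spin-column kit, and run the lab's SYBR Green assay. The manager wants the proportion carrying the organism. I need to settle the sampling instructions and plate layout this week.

Column-purified swab DNA can still contain enough inhibitor to silence a qPCR. In domestic sheep, one dye-based Mycoplasma ovipneumoniae assay misses most infections from undiluted nasal extracts. That is not established for calves or our assay, so I should check before counting flat traces as negatives.

I will ask the veterinarian for nasopharyngeal swabs and run extracts undiluted and at 1:10, using 2 µl per 20 µl. Amplification with the correct melt peak in either well will count. Negatives will get a conventional M. bovis PCR, with products sequenced.

My first ten extracts, including dirty negatives, will serve as the check, alongside a no-template control. I will spike extra wells of each negative, and clean buffer, with about 100 copies. If dilution restores a suppressed spike, both wells stay. If it stays suppressed, I will dilute further, re-extract or switch assay.

If positives shift about 3.3 cycles, spikes match buffer and dilution rescues nothing, I will finish the survey with undiluted DNA alone.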